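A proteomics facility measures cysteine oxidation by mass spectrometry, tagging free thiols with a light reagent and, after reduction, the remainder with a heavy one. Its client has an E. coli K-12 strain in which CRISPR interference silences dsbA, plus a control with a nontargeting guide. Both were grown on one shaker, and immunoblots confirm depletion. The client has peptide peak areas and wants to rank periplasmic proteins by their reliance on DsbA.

Consider what the peaks count. Heavy/(heavy + light) is the fraction of a cysteine that was oxidized at harvest. It carries no record of which oxidant did the work.

Let P be the amount of a stable protein and R its reduced portion. Growth at rate μ supplies reduced molecules at μP, and oxidation removes them at kR. In balanced growth R also increases at μR, so:

μP − kR = μR

The oxidized fraction is therefore 1 − R/P = k/(k + μ).

Silencing dsbA lowers k, but some proteins have a second route, probably oxidation by air. If the remaining k is ten times μ, about 90% of the protein is still oxidized, and a true substrate ranks near the bottom. Sharing a shaker does nothing to remove that route. The experiment must lower k relative to μ by restricting oxygen.

1. Deplete DsbA in a preculture, and maintain silencing throughout.
2. **Grow both strains in completely filled, sealed 15 mL screw-cap tubes, with a shaken pair in parallel.** Use MOPS-glucose at 37 °C and a small inoculum, so that little protein dates from aerobic growth.
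3. Monitor spare tubes, and collect at OD600 0.4 or before growth plateaus.
4. Open each tube and at once pipette 1.8 mL into 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Chill for at least 20 minutes.
5. Tag, digest and measure as usual. Compute each peptide's oxidized fraction without equalizing total heavy signal across samples, which would shrink real losses.
6. Compare control with knockdown within each oxygen condition. Rank reproducible losses, look for conserved cysteine pairs, and flag proteins that disappear.

Support for this approach comes from a null mutant in one background, and residual DsbA could still mask substrates. Verify that OmpA stays oxidized in the control and is most reduced in the sealed knockdown. Report both rankings, because sealing also changes metabolism and cannot show what a protein needs in air.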